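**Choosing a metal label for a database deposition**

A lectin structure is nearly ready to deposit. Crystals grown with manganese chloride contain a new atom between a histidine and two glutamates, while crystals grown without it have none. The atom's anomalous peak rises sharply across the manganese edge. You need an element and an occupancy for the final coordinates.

Depositing this as pure manganese could mislabel a mostly zinc site. Stray zinc generally binds such ligands more tightly, and a manganese jump proves only that some manganese is present.

Record an emission spectrum at about 12 keV. On one crystal, collect anomalous data across the Mn edge (6.50 and 6.60 keV), the Zn edge (9.60 and 9.70 keV) and the edge of any other metal detected. Compare site peaks after normalizing to ordered sulfurs. If several metals jump, deposit a mixture with approximate occupancies. Without these data, mark the label provisional.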